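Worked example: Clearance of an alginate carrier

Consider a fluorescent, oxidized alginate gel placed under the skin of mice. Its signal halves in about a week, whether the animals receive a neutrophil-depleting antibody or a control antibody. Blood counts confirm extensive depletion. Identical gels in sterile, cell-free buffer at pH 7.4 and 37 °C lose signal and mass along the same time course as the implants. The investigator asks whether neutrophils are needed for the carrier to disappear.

The gel breaks down as quickly in plain buffer as it does in an animal. Oxidized alginate undergoes hydrolysis, and here that reaction is enough to account for the whole rate of loss.

An unchanged curve after depletion can mislead when breakdown depends on oxidants made by cells, as it can with hyaluronic acid. Antibodies leave some neutrophils behind, and continual recruitment of those few may sustain degradation. In that setting, one tests mice lacking the oxidative burst and follows ablation and recovery before calling neutrophils dispensable.

The buffer, however, contains no surviving cells whose activity could be overlooked. The ordinary interpretation therefore holds, and mutant or irradiated animals are unnecessary.

Divide each implant's fluorescence by its early baseline, find when it crosses 50%, and report the difference between groups with a confidence interval. Plot the buffer curve alongside them. The investigator can conclude that this carrier does not require neutrophils to degrade under these conditions, and that its clearance is consistent with hydrolysis.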